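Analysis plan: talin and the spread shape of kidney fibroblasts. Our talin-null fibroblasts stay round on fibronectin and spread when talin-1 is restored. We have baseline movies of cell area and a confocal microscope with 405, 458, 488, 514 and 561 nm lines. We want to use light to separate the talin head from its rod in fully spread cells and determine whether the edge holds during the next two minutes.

A hasty experiment with PhoCl or PhoCl2c could label this linkage dispensable, because these inserts can leave cells spread even under intense 405 nm light. Tension does not guarantee quick release, and occasional retraction may be light damage.

We will instead use the noncovalent AsLOV2-Zdk2 pair, which bears talin-scale loads for minutes in darkness and separates under weak blue light. We choose V416L because its slow rebinding limits reconnection between pulses.

1. We will split talin after residue 447 and coexpress head–mCherry–AsLOV2(V416L) with Zdk2–YPet–rod. Together they must restore spreading in darkness, and neither may do so alone.
2. We will image at 514 and 561 nm, since 488 nm activates the switch.
3. We will pulse repeatedly at 458 nm, starting near 3 mW/cm² with four scan iterations, and shorten the intervals if responses are weak.
4. We will illuminate a light-insensitive control identically (C450A, L514K, G528A, L531E and N538E combined).

We will call the linkage necessary if the rod moves inward, the head stays behind and area falls from baseline, while controls and unlit adhesions persist.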